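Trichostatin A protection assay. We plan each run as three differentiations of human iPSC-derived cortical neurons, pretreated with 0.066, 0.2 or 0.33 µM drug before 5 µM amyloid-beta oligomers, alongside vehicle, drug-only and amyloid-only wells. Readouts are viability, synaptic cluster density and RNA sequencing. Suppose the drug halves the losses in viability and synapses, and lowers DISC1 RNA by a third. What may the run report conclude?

Let's start with whether the rescue could be only apparent. Trichostatin A inhibits histone deacetylases, so it could raise synaptic protein staining or a metabolic viability signal on its own, or become toxic at the top dose. To explain our result, a baseline increase would have to account for half the amyloid-induced loss. Our drug-only wells would reveal an effect that large, so we compare the loss caused by amyloid with drug against the loss without it. If that loss is halved on both readouts, protection is the sensible reading.

Next we ask what the DISC1 change means. This drug alters the expression of many genes, so a fall of one third in one transcript could easily accompany protection without causing it. Our four conditions let us see whether the drug lowers DISC1 by itself or reverses a rise caused by amyloid, and the sequencing shows how exceptional the change is. Neither pattern would establish mediation, but neither would undermine the protection.

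So our report may conclude that, at the effective doses, trichostatin A pretreatment roughly halved the losses of viability and synaptic cluster density caused by 5 µM amyloid-beta oligomers in these cortical neurons, across three differentiations. It may add that DISC1 RNA fell by about a third, naming the comparison used. We would describe that fall as an accompanying change, since showing that it contributes to protection would take a separate knockdown or restoration experiment.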